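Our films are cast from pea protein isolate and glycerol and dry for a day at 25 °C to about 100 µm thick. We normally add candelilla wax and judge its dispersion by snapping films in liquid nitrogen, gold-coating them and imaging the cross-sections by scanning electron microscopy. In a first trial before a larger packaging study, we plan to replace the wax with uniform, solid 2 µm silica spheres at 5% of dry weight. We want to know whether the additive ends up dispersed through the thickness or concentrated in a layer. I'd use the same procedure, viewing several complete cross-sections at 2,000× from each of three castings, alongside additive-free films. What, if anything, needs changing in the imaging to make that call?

Let's see first whether a section would hold enough spheres. Silica is around 2 g/cm³ and the matrix perhaps 1.3, so 5% by weight is about 3% by volume. Each sphere occupies about 4 µm³, and a fracture should expose those centred within roughly a radius of it. That gives around 15 spheres or sockets per 1,000 µm². At 2,000×, a field is perhaps 60 µm wide, depending on the instrument, so one strip through the full thickness should show about 90. Several sections from each of three castings would easily separate an even spread from a layer.

Could we recognise them? Each would span dozens of pixels, and the gold is only nanometres thick. The coating does mute compositional contrast, and pea protein can leave rounded aggregates, but smooth spheres of a single known size are distinctive by shape. Your additive-free films will show how much the matrix mimics them, so I don't see a need for elemental mapping.

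Unlike wax, the silica will probably stay whole and sometimes pull out during snapping. That leaves a matching socket at the same depth, though, so the position survives. The crack might also favour particles, but it has to cross the entire thickness and could hardly bypass a concentrated layer.

Then there's settling. These spheres would fall about 2 µm per second in water, and even a mixture a hundred times more viscous would allow nearly 2 mm in a day. A bottom layer is plausible unless the mixture sets early. But that is the very outcome you're testing for, and complete cross-sections would show it. Once the film is dry, neither freezing nor coating can redistribute embedded spheres.

So nothing in the imaging needs changing, and I'd run the trial as you've described.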